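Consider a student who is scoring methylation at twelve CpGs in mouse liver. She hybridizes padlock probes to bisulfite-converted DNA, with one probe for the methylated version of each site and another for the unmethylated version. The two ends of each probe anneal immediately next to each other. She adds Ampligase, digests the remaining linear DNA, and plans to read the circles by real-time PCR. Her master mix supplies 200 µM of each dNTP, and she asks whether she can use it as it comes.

Her signal arises in two stages. Ligase seals probes whose ends match the template, and PCR then copies the sealed circles so that she can count them.

Now, you may remember a warning about circular probes on converted DNA. When Stoffel fragment must copy about a hundred bases before Ampligase can act, extra dNTP can leave you with fewer inserts. There you would begin at 5–50 nM, fill for sixteen hours around 50 °C, and compare insert fractions and target coverage, expecting perhaps half of an unbalanced panel to be useful. Labs have had mixed results with that, so you would verify it in your own pilot.

But where do her probe ends sit? They touch. She has no gap to fill, and her circles are finished before they meet the PCR mix. Its nucleotides cannot affect which circles formed.

So she should use the mix as supplied. She runs a no-ligase control, calibrates each probe pair against known mixtures of methylated and unmethylated DNA, and reads her samples from those curves.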